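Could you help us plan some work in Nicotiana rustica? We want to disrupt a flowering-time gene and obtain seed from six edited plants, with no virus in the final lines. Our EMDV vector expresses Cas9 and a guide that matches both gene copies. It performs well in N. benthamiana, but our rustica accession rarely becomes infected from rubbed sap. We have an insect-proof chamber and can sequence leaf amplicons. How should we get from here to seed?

I would use N. benthamiana as a graft partner, with rustica as the rootstock in your main batch. Phloem flow toward growing shoots suggests the opposite, yet common tobacco gets around threefold more editing below the union than above it. The evidence is narrow and the mechanism unproven, so for your species you should make both orientations and adopt whichever edits better.

1. Select healthy plants six to eight weeks old with similar stems. Top the rustica above several leaves and buds, make a 1 cm cleft, and bind in a tapered N. benthamiana shoot. Swap the partners for the comparison batch.
2. Keep them for seven days under constant light at 27°C and 80% humidity. Afterward, use 25°C and 16-hour days.
3. Only then apply fresh vector-infected sap to two N. benthamiana leaves per graft by rubbing, and rinse it off.
4. Let rustica side shoots grow. Going by tobacco, symptoms take about two weeks in the scion and two more in the stock. Harvest young, symptomatic rustica leaves a week after that.
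5. Calculate indel reads / total reads for each gene copy, compare the orientations, and choose the highest-scoring leaves.
6. Try the tobacco regeneration recipe, checking that it suits rustica. Sterilized discs spend four to six weeks on nonselective Murashige and Skoog medium with 1 mg/L benzylaminopurine, and shoots spend about three weeks rooting without hormone.
7. Sequence every target copy in the regenerants, and assay virus by RT-PCR.
8. Self the edited plants and repeat both tests on seedlings, because chimeric edits may not be inherited.

For step 6, assume that the proportion of edited plants will be half your leaf score, since infected cells appear to form shoots poorly. A score of 30% would mean 6 / 0.15 = 40 regenerants, so aim for 60 and revise after genotyping the first batch. Keep edited plants that still carry virus. In tobacco, only about a tenth of regenerants are both edited and clean, while infected parents can give virus-free seedlings.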